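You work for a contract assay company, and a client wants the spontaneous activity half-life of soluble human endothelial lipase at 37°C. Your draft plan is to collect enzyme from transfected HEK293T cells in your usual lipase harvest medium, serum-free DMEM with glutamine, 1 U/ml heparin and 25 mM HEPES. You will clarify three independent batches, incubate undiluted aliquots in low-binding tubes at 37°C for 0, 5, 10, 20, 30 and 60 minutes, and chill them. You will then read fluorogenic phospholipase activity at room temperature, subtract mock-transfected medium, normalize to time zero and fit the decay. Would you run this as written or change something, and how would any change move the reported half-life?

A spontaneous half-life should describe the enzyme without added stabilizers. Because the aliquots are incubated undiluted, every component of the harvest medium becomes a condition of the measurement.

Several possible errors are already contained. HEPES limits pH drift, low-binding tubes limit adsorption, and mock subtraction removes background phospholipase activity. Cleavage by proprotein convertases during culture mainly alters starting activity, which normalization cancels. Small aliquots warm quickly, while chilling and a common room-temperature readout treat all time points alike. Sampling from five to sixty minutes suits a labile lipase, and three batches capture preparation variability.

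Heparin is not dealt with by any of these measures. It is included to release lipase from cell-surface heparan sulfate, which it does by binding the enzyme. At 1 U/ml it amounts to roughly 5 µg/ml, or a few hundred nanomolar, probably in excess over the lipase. What if the bound enzyme decays at a different rate from the free one? All three batches would then agree on a half-life belonging to the complex, and neither the mock nor normalization would reveal it. That is reason enough to omit heparin. Yield may fall, but a normalized decay needs only adequate signal.

The direction is another matter. Binding slows inactivation if it favours the active fold, and hastens it if it eases the route to an inactive one. Analogy with lipoprotein lipase suggests protection, and reasoning gives no warning that this enzyme is an exception. Only measurement on soluble endothelial lipase has indicated that 1 U/ml heparin tends to speed its decay at 37°C. The evidence is thin and the cause unknown, but adding heparin back to part of a harvest would show the effect.

Harvest enzyme and mock without heparin and otherwise run as drafted, with one parallel set spiked to 1 U/ml. Report the heparin-free value. It will probably be longer, by roughly half again or more, since the draft risks accelerating inactivation.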